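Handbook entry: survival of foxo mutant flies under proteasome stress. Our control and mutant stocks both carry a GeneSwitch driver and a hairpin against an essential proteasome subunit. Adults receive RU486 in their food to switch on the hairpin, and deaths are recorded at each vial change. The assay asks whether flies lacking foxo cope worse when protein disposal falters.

1. Pilot your usual RU486 concentration, a quarter of it and a tenth. Full induction can overwhelm any protection, killing both stocks equally fast.
2. Pick a dose that shortens control lifespan modestly, leaving foxo something to rescue. A 15–20% loss is a tentative target borrowed from worms, so include a second dose.
3. Give both genotypes matching RU486 with a control hairpin, because the drug itself may affect survival.
4. Confirm similar knockdown by qRT-PCR, since unequal silencing can mimic sensitivity.
5. Compare survival curves and proportional lifespan losses, because baselines may differ.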